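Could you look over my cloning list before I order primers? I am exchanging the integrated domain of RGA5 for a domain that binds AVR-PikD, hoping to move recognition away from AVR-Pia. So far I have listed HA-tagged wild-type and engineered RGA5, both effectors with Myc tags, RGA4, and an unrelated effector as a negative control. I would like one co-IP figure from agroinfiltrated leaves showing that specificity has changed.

Add RGA5 with its integrated domain removed to this first order. AVR-Pia may come down through the retained parts of RGA5, which your unrelated effector cannot reveal. Pull down all three versions with each effector in parallel, and be prepared for two effector bands with the chimera. Make cell death with RGA4 your deciding figure, including patches without effector and without RGA4. Also test the purified replacement domain by gel filtration. If only AVR-PikD binds that domain and activates the pair, you have switched specificity, even if AVR-Pia precipitates with both chimera and deletion.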